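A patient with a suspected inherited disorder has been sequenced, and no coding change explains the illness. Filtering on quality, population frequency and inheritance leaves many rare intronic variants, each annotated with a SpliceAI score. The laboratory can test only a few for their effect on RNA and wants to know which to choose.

Splicing requires a branchpoint, then usually uses the first suitable acceptor dinucleotide downstream. A variant can therefore disrupt it by damaging the branchpoint or creating an earlier acceptor. Branchpoint motifs are short, loose and variably placed, and SpliceAI can score their loss modestly or at zero. It follows that no positive cutoff recovers them all, so selection must also use position. Intersect variants with experimental and predicted branchpoint maps, keeping changes at the branchpoint or the two bases upstream. Separately flag new acceptor dinucleotides between branchpoint and natural acceptor. Rank both groups independently of SpliceAI, and reserve assays for each.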